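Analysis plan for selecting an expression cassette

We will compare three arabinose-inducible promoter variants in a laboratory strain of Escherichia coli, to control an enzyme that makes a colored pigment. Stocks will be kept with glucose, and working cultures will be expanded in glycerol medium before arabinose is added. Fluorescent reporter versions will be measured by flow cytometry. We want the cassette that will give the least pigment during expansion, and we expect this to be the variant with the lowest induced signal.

The cultures will await induction in glycerol, without the glucose that helps repress the stocks, so glycerol is where tightness must be measured. Induced signal cannot substitute for that measurement. In W303 budding yeast, single-copy GALL is about 50-fold weaker than its parent GAL1 but leaks more in raffinose, while both are tight in glucose. That reversal concerns yeast promoters, and we treat it as grounds for checking ours.

Each variant will drive the same untagged, stable fluorescent protein from one verified copy at a common chromosomal site. A degradation tag could conceal low expression.

We will record steady-state fluorescence in the glycerol medium and subtract that of reporter-free cells grown in it. Every result will be divided by one reference, the background-corrected signal of the strongest variant after full induction in exponential growth.

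We will also measure pigment in uninduced enzyme-bearing cultures at the end of expansion, since product can accumulate. Among variants that induce sufficiently, we will select the one with the lowest leak in glycerol, whatever its rank when induced.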